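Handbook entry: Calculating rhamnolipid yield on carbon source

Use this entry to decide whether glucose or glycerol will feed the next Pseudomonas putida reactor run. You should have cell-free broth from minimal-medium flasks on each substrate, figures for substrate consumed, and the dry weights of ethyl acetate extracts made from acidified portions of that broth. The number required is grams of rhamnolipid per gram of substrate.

Usually people acidify generously and divide extract weight by substrate consumed, but excess acid, like too little, promotes an interphase that apparently traps product. Over 98% can leave the water while only half reaches the solvent.

1. Extract fresh portions at pH 3.0, correcting overshoot with NaOH, to minimize that middle layer.
2. Divide organic-phase rhamnolipid by starting rhamnolipid (each HPLC concentration times measured volume), because depleted water cannot demonstrate recovery.
3. If recovery is poor, compare pH 2–5, since the target rests on one system.
4. Calculate yields once both recoveries are high, because unequal losses can reverse the ranking.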